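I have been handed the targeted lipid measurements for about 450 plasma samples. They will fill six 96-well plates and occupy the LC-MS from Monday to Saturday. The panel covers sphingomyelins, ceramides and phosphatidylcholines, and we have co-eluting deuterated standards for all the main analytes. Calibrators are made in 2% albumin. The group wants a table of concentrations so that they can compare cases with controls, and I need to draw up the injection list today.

I should put a full calibration series on every plate and quantify each sample against the one injected nearest in time. Deuterated standards make a single curve tempting, but even a lipid's ratio to its exact labelled analogue can drift over days, especially for sphingolipids. If the slope climbs 20% by Saturday, Monday's curve makes Saturday's samples read 20% high. Pooling the curves would leave that trend intact.

So my list needs six evenly spaced series plus a closing one, with cases and controls randomised and six pooled quality controls (QCs) per plate. I will fit area ratio R against concentration C separately for each series, as R = a + bC weighted 1/C. For this exploratory work, I will accept r² above 0.99 with at least six standards within 25% of nominal, then calculate C = (R − a)/b.

I cannot predict whether our slopes will move, or which way, so I will plot slopes and QCs against time. I want QCs without trends or steps, and a coefficient of variation within 25%.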